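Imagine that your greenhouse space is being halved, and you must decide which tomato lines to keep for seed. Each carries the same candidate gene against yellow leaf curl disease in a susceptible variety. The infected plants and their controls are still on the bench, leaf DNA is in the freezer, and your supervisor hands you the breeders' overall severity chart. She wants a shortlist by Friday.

That chart could cost you your best lines. A lone gene may cut virus tenfold and ease one symptom, while another persists and dictates the grade. So score yellowing and curling separately, blind, and compare each with the susceptible controls. Then run qPCR and divide control load by line load. Keep lines with less virus and at least one milder symptom, even if they look worse than the donor, and retest them. We know this pattern from just one system, so let your tomatoes show you which symptom responds.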